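Whenever you combine things that respond differently, you risk erasing the response you came to measure. Consider a neuron in the thalamus while alternating current is applied to the cerebellum. It may fire faithfully at two opposite points in every cycle. The usual score treats each spike as an arrow on a clock face and averages the arrows. They cancel, and a tightly driven cell is called unresponsive. The information was there until we summarised it.

Now let's turn to bone.

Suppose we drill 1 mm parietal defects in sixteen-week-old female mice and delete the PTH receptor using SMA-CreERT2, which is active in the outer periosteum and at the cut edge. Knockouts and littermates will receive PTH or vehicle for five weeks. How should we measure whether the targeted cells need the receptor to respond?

Notice that several tissues build the repair, and we have altered only some. Those tissues are our arrows, and total bone is our average. Nothing need point backwards this time, since a large unchanged contribution is enough to bury a loss. We could wrongly announce that these cells do without the receptor.

How large is that contribution? You have to know the anatomy. Around 60% of new bone forms against the dura, where SMA-CreERT2 hardly recombines. Halve everything else, and you lose just 20%. If old bone fills 70% of the measured volume, microCT shows 6%.

So map recombination in injured reporters on the same tamoxifen schedule. Cut central sagittal sections, find the cement line bounding old bone, and trace outer, edge and dural new bone separately. Make your primary test the genotype-by-treatment interaction at each of the two labelled sites.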